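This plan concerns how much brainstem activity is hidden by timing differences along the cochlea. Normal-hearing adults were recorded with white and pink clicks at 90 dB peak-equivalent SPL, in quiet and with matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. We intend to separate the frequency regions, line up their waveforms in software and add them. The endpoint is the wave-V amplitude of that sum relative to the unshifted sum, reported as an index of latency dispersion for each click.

We first considered whether shifting waveforms could misrepresent the quantity of interest. It would if the sum were used to forecast the response to a loud chirp. A real chirp also reduces basal contributions, probably by separating the on-frequency and off-frequency drives to one cochlear place. Pink weighting increases that reduction without increasing the percentage apical gain, leaving less chirp benefit than white. Such a forecast would need actual chirp recordings in each band.

Here the listeners hear only clicks, and the endpoint describes those click responses. Shifting happens after recording and cannot alter how the cochlea was driven. The ordinary procedure is therefore appropriate.

1. We will subtract responses at successive masker cutoffs, taking quiet minus the 8 kHz condition as the top band and the 0.5 kHz condition as the bottom band.
2. We will estimate each band's wave-V latency from half the trials, then shift and sum the other half, so that aligned noise does not inflate the result.
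3. We will divide the aligned amplitude by the unshifted amplitude and bootstrap over participants.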